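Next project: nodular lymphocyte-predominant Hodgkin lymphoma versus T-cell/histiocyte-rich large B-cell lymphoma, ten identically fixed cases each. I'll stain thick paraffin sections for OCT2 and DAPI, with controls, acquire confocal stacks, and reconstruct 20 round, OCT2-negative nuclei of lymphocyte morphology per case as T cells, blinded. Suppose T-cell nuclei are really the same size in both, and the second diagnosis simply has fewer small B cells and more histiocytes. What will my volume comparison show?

Let's start with what gets into our sample of 20. Fixation and embedding are matched, so shrinkage and optical distortion should largely cancel. Misclassification need not cancel, because the surrounding cells differ between diagnoses.

Could the extra histiocytes inflate the second group? They are OCT2-negative, but we also require a round nucleus with lymphocyte morphology. Histiocyte nuclei are generally larger, paler and oval or folded, and a stack lets us recognise an elongated nucleus that looks round in one plane. If they have roughly twice the volume, we would need about two extra among every 20 selections to raise the mean by 10%. That is a lot of mistakes with so many real T cells available, and the few that fool us will be those closest to lymphocytes in size. We would expect a bias of a few percent at most.

Now we can turn to the small B cells in the first group. OCT2 should exclude them, although weak staining deep in a thick section might let some through. Their nuclei are close to T-cell size, however. Even if they made up a fifth of our sample and were 15% smaller, the mean would move only 3%. Checking that OCT2-positive nuclei remain visible throughout the stack covers this.

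So we should see essentially the same nuclear volume in both diagnoses, within case-to-case scatter. Different abundances change which cells we pass over, while those we measure remain overwhelmingly T cells.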